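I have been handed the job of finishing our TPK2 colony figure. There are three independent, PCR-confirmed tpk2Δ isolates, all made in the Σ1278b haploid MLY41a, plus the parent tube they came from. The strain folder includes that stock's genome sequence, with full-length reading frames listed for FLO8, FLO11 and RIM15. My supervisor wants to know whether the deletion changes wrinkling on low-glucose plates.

Is the parent enough of a control? It would fall short if it carried something that magnified the deletion. That happens with MLY40α, whose RIM15 nonsense allele, 1216G>T, leaves the parent looking almost normal but makes tpk2Δ or mga1Δ lose much of its structure. With knockouts from that stock, I would have to start again in a verified RIM15⁺ strain.

Mine already come from one. They were made in MLY41a, and the sequence of our own stock shows that RIM15 is intact. Everything is also haploid and MATa, so the small, separate tendency of MATα colonies to be plainer cannot enter the comparison. I have no reason to repair or cross anything.

I will run the ordinary comparison. The parent and all three isolates will go on the same batch of yeast extract and peptone agar with 0.5% glucose, and I will score coded photographs on day six. The difference may be slight or undetectable. Whatever the isolates consistently show, I will report as the effect of deleting TPK2 in this background.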